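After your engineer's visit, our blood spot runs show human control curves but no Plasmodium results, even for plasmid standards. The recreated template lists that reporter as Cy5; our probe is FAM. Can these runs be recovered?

Quite possibly, provided the instrument recorded the FAM channel during those runs. The Cy5 entry would explain the missing results, including the standards, because the software is looking for Plasmodium in the wrong channel. Many instruments record all channels regardless of the dye assigned, while others collect only those selected.

Save a copy of one original run file and open its raw data view. If the FAM channel rises in the standard wells, change the Plasmodium reporter to FAM in the plate setup and reanalyse. Check the quencher, passive reference, baseline and threshold against a run from before the visit, since those may have changed too. If the standards, weak positive and negatives meet your usual criteria, correct the other runs the same way and document the change.

If FAM wasn't collected, no software change can recover it, and you'll need to repeat the PCR from stored extracts, or fresh punches if those are used up. Cycling the old plates again won't give valid results. If FAM was collected but is flat, run a standard with fresh reagents and send us both files so we can check the optics and calibration.

Until then, treat these Plasmodium results as invalid and flag any already reported as negative, urgently if they were for patient care. Correct the master template too, and confirm it with a controls-only run.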